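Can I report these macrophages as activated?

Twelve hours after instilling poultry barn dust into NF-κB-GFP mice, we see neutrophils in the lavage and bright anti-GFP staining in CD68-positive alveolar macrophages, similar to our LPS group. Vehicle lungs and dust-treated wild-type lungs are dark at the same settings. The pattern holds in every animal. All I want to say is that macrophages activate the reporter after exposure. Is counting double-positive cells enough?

Yes. Reporter staining misleads when a mild sterile exposure leaves sections blank and someone concludes that the cells did not respond. That situation calls for qPCR on purified populations. Your macrophages stain brightly, so sensitivity is evidently adequate, and the dark wild-type lungs argue against autofluorescence or nonspecific staining.

Count the proportion of CD68-positive cells that express GFP on blinded slides, using one threshold throughout. Compare dust with vehicle, treating each mouse as one replicate, and report the macrophage reporter activation as you planned.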